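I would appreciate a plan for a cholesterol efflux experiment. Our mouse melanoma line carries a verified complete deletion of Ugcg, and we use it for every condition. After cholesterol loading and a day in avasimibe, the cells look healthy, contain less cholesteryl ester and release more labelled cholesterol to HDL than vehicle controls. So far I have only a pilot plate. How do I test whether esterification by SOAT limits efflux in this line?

A standard inhibitor experiment will serve. Avasimibe can confuse membrane studies in cells with working glucosylceramide synthase, because it can suppress that enzyme along with SOAT. However, Ugcg encodes the synthase, and your line lacks it in both treated and control wells. There is no such activity for the drug to reduce, so an eliglustat arm or a synthase assay would add nothing.

1. Seed equal cell numbers and load all wells with the same amount of labelled cholesterol. Keep the serum batch and loading time constant.

2. Apply vehicle or a range of avasimibe concentrations for 24 hours, as in your pilot, with equal solvent throughout.

3. In sister wells, measure cholesteryl esters and free cholesterol per milligram of protein. Check viability and membrane integrity too. Discard any dose that damages cells, since label released by dying cells looks like efflux.

4. Wash the cells and add serum-free medium with or without a fixed concentration of HDL, keeping the drug present. Collect it after about four hours, or another interval over which release is linear.

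5. Spin the medium to remove detached cells, lyse the monolayer, and measure label in both. Percentage efflux is 100 × medium label / (medium label + cell label). Subtract the value from matching wells without HDL.

6. Repeat with independent cultures on different days, and compare each dose with that day's vehicle. Check whether efflux rises over the same concentrations that deplete esters.

7. As with any inhibitor result, strengthen the final claim with an independent perturbation, such as Soat1 knockdown.

If efflux tracks ester depletion in healthy cells and the knockdown agrees, conclude that esterification limits cholesterol export in this line. State the genotype in your methods.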